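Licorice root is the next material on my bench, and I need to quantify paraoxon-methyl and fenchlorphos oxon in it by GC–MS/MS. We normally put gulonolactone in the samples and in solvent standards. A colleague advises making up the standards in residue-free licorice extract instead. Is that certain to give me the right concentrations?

No, it is sensible but unproven. With solvent standards and 0.1% gulonolactone, these oxon results are roughly halved in Daikenchuto after C18 and aminopropyl cleanup. For licorice, I need to look.

I'll spike finished blank extract and solvent at the limit, with identical protectant and waiting time. If the extract's net response falls below 70% of the solvent's, I'll try my colleague's suggestion or standard addition. I'll use whichever calibration returns 70–120% on separate pre-extraction spikes throughout my range, with relative standard deviation of 20% or less.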